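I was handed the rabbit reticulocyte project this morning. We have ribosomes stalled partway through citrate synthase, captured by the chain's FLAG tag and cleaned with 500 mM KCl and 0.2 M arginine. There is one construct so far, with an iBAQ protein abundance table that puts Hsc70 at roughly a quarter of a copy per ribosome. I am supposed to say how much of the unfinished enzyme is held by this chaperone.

Writing "at least a quarter" could credit the enzyme with Hsc70 that is sitting on the ribosome. This wash can pull off the 40S, and the uncovered protein segments may resemble substrates. My supposed minimum might be entirely background.

I'll first divide each iBAQ value by the large-subunit mean. The chain should be near one. Scarce 40S proteins plus recovered eIF6, which binds free 60S, would tell me the interface is open.

Next I need more constructs, spanning unfolded and folded states and washed identically. If Hsc70 stays level alongside eIF6, I'll suspect something they all share.

Location matters most, so I'll exchange into arginine-free HEPES with 100 mM KCl and magnesium, crosslink with DSBU, and search the spectra against the chain, ribosome and accompanying factors. I need chain links somewhere, perhaps to uL29, before missing Hsc70 links mean much.

Level occupancy with only ribosomal contacts gets reported as probable background. Changing occupancy with chain contacts supports binding. The mechanism is inferred from limited human evidence, so these checks must decide it for rabbit.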